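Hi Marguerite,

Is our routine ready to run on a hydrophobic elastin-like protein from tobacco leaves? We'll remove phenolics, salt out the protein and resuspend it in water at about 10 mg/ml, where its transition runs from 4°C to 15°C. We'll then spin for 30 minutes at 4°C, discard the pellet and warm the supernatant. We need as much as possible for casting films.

Hi Sam,

One setting gives me pause: you discard sediment at the temperature where your product begins to assemble. Under such conditions even a clear solution can shed material throughout a run, probably because tiny aggregates are slowly travelling down. Most of your protein should survive, but perhaps a third could leave with the leaf debris and be mistaken for weak expression. That estimate rests on one construct, so it needs testing in plant extract.

Before committing the harvest, spin portions for 2, 10 and 30 minutes. Quantify the protein in each pellet and supernatant by densitometry, allowing for volumes, and pick the shortest time that clears the plant contaminants. Try this ahead of any urea, since at 4 M your warming step may no longer precipitate anything.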